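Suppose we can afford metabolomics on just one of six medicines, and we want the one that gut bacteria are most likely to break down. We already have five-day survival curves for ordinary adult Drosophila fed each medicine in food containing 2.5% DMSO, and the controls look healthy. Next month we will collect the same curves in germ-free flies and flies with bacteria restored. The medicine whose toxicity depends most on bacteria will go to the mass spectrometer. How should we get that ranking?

Bring the DMSO down to 0.25% or less in every group before you collect another curve. At 2.5%, the solvent alone can kill germ-free adults within days while ordinary flies tolerate it. All six medicines could then look as though bacteria detoxify them, and you could spend the budget hunting a breakdown product that does not exist. Adding a solvent-free group would expose those deaths, but you would still have no usable ranking.

Begin with the stocks. Divide each final dose by 0.0025, so that 200 µM calls for an 80 mM stock, and add 250 µL per 100 mL of food. See that the strongest stock dissolves completely before you sterile-filter it. If it will not, reduce the top dose, disperse the medicine directly in food, or validate a different vehicle. Any increase in DMSO must first be tested in germ-free flies.

Next, pilot vehicle food against solvent-free food in germ-free adults, on your screening diet, for all five days. Count males and females separately, since lethal doses can differ about twofold either way.

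Then run the screen at one solvent level throughout. Yes, that means repeating the ordinary flies. Give each microbial condition both a vehicle and a solvent-free control, including the flies with bacteria restored, because recolonization does not guarantee tolerance. If the two controls separate in any condition, lower the solvent and repeat.

Only now do you rank. Measure each medicine's effect against the vehicle control of the same condition, and compare those effects across conditions. The largest bacterial protection gives you a candidate, and the metabolomics can test whether breakdown explains it.

Please keep the pilot even if time is short. The evidence behind these percentages comes from one strain and gives no mechanism or exact threshold, so 0.25% still needs checking in your flies.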